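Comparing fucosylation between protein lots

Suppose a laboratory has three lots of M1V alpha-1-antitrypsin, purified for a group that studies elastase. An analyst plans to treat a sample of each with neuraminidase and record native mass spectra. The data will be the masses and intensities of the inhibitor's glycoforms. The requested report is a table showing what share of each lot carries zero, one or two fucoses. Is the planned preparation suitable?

Yes, it is. Neuraminidase treatment becomes misleading when the treated sample is used to infer how native protein binds. Monofucosylated M1V gives relatively more elastase complex than the non-fucosylated form, and that difference is lost on digestion. A binding question would therefore call for an untreated aliquot.

This report asks only for fucose counts. Neuraminidase leaves fucose attached, so the feature being counted survives. Digestion also makes counting easier, because one sialic acid (291 Da) is readily confused with two fucoses (292 Da), and removing the sialic acids removes the ambiguity.

The analyst should use 1 unit of neuraminidase per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C, then exchange into 200 mM ammonium acetate. Within each glycan branching series, successive fucoses appear at intervals of 146 Da. Summing the intensities for each fucose count and dividing by the total gives an estimate of its share. No untreated reference is needed, and all three samples should be digested as planned.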